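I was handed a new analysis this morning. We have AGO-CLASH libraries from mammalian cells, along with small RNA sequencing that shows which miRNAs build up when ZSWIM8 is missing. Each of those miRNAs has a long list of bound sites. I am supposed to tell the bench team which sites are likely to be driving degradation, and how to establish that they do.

Most people would begin by sorting on chimera count. But that number mixes expression, binding and ligation efficiency, and ordinary targets supply most of the reads. What usually marks a trigger is enough 3′ pairing to shift AGO's conformation. I will let chimeras tell me that a site is bound, and keep any count threshold low.

First I need to extend each peak roughly 10 nucleotides upstream, or I may clip off the pairing I care about. After predicting duplexes, I will insist on a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match. Either UTR qualifies, as do noncoding RNAs, even largely nuclear ones. I will drop anything with over seven mismatches in a row after the seed, or without six consecutive pairs in the miRNA's last 13 nucleotides. Vertebrate phyloP must be positive for the seed match and, separately, for the 3′-pairing segment.

Then comes the ranking, which matters most. I will give RNAhybrid the target and just the miRNA's 3′ region, so that a strong seed cannot disguise weak pairing elsewhere, and put the most negative energies first.

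Other groups have had mixed results, so I should see whether known triggers rise to the top. That is only partly reassuring, since the filters were modeled on them.

The team will get about three candidates per miRNA, provided their cells express them and degrade that miRNA through ZSWIM8. A CRISPR interference hit needs two guides that raise the miRNA while sparing its passenger. Knockdown can mislead, so we must then delete the endogenous site, with and without ZSWIM8. If losing ZSWIM8 still raises the miRNA, we will combine deletions, because a dominant trigger can hide a minor one.

I expect few successes. If there are none, I will consider redundancy, incomplete knockdown and tissue differences before loosening the filters, which miss unconserved and weakly paired triggers.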